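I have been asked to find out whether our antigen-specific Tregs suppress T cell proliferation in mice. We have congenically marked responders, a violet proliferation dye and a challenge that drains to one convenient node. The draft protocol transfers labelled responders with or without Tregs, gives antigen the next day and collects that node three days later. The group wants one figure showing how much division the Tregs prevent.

What catches my eye is that we sample only an organ that divided cells leave. Antigen-specific Tregs appear to hold those cells there while controls export theirs. On day 3, I could see more responders and greater dye dilution with Tregs despite real suppression.

So I need consecutive harvests, initially days 3, 4 and 5, with three to five mice per group daily. A responder-only pilot will tell me whether that spans early division, splenic arrival and falling node counts. I will take draining node, spleen, a non-draining node and the challenged tissue, recording absolute responder counts and dye profiles with transferred Tregs gated out.

Then I will read the sites together. Extra divided cells in the node with fewer elsewhere would suggest retention. Less dilution and lower counts across sites, with unchanged Annexin V staining, would support reduced proliferation. A precursor-corrected index cannot rescue the draft, since it also misses departed cells.

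Retention is an inference from limited evidence, so I could check whether any deficit survives blocking egress with FTY720 in both groups.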